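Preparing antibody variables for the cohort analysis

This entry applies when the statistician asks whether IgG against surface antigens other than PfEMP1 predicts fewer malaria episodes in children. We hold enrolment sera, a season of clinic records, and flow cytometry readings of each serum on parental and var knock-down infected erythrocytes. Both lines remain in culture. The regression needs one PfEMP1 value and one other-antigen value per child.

1. Remeasure the baseline before modelling. About half of the binding to untreated knock-down cells may be directed at residual PfEMP1, so protection due to PfEMP1 antibodies could be credited to other targets.
2. Use a matched SBP1 knockout, which fails to deliver PfEMP1 to the surface, or digest knock-down cells with TPCK-treated trypsin (10 µg/mL, 15 minutes, 37 °C), then inhibit and wash. RIFINs reportedly tolerate this concentration but not 1 mg/mL. Trypsin-resistant PfEMP1 requires the knockout.
3. Pilot the digestion, because it has had little validation. Binding should level off over 0, 5 and 10 µg/mL, and RIFIN and STEVOR should persist on Western blots.
4. Stain mock parental (P), mock knock-down (K) and baseline (T) cells together so that signals are comparable. Remove uninfected-cell fluorescence and each preparation's naive-serum mean.
5. Enter P − T as the PfEMP1 predictor and T as the other-antigen predictor. Refit with P − K and K to show how much the conclusion depends on the baseline.
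6. Describe any association with T as involving pooled antigens, since T identifies no particular family.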